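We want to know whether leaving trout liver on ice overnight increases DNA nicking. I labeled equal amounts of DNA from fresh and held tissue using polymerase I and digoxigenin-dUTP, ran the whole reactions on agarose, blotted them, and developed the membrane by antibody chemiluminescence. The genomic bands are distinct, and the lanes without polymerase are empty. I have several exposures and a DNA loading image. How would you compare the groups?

The natural first choice is ordinary band densitometry, and it is right here. A spin column before loading matters when fluorescent dUTP stocks, notably CF680R-dUTP, bring along glowing impurities that run with the DNA. You detected digoxigenin by chemiluminescence, so fluorescent impurities cannot contribute, and your empty control lanes support reading the bands as incorporation. Choose an exposure in the linear range, subtract membrane background, and divide each band by its DNA loading. Then report the ratio of held to fresh tissue as relative nick labeling.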